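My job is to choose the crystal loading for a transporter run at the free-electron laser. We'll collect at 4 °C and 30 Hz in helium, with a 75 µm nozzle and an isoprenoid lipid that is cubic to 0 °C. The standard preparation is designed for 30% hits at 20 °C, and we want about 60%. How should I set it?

That recipe belongs to a temperature we won't be using. An unconfined paste can change shape as its consistency changes, so equal concentrations needn't put equal numbers of particles in a beam. If I let the nozzle bore stand for our stream's width, I'll likely underestimate the path and pack in scarce crystals only to get overlaps.

Cold cubic phase of this type comes out wider and lumps up under the pulses, probably because it's stiffer and resists breaking off. That alone can roughly double hits. A smaller fraction indexes, but there are more indexed frames altogether. So I'll pilot the standard preparation unchanged at 4 °C, filming with the beam on. I'll enrich it only if hits fall well short, and stop by about 63%, where single-crystal yield should peak.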